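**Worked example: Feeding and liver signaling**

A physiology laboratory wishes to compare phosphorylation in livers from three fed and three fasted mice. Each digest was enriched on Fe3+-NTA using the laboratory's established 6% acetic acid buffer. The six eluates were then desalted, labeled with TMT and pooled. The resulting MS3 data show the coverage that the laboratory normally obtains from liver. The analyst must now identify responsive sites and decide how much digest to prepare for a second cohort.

The order of operations determines whether past experience applies. When TMT is attached before enrichment, phosphopeptides can wash through the resin under ordinary loading conditions without disturbing reporter ratios. Such workflows warrant loading Fe3+-NTA in 0.5% acetic acid and a fresh recovery measurement. Here, the tags were added to the eluates. Capture involved only unlabeled peptides, so the established conditions and recovery estimates remain valid.

Analysis therefore proceeds conventionally. The analyst verifies labeling efficiency, retains confidently localized sites with reporter signals above noise, and corrects for isotopic impurities in the reagents. Channel intensities are normalized and converted to base-two logarithms. For each site, the mean of the fed animals is subtracted from that of the fasted animals, and the difference is tested with adjustment for multiple comparisons. Each mouse counts as one replicate. Protein abundance measurements, where available, help distinguish altered phosphorylation from altered expression.

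The second cohort should use the same quantity of digest, the same loading buffer and the same order of steps.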